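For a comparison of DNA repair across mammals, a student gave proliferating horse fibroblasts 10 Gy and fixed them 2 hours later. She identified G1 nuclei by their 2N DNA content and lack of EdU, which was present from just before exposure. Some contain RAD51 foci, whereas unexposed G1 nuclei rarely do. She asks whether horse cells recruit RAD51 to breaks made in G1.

Suppose A positive cells were irradiated in G1, and M cells irradiated in G2 or mitosis divided into positive daughters. Above background, she counts A + 2M. The checkpoint cannot guarantee that M is zero, and EdU misses these cells because their replication had already finished.

To isolate A, prevent division. She should keep parallel sham and irradiated dishes in nocodazole, titrated to eliminate anaphases and telophases, from 1 hour before exposure through fixation. If the sham-subtracted G1 signal disappears while S/G2 foci remain, division probably explains it. Persistence supports recruitment within G1.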